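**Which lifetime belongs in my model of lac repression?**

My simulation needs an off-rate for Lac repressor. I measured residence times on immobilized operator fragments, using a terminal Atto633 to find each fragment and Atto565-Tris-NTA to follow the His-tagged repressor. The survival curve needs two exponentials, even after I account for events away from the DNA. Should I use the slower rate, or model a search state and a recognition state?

**Accepted answer**

First establish that both components involve DNA. Atto565-Tris-NTA has been described as sticking to Atto633, although the evidence is thin. Those contacts would enter your survival curve while escaping your off-DNA correction. Photobleaching cannot settle this, because the damaged dye stays put.

Order the fluorescent primer with a restriction site near its 5′ end, choosing one absent from your fragment. Save the operator coordinates, cleave off the dye, flush, and only then inject repressor. Fit dwells from spots that disappeared during digestion.

To gauge contamination, run repressor and label alone on operator-free DNA, with and without cleavage.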